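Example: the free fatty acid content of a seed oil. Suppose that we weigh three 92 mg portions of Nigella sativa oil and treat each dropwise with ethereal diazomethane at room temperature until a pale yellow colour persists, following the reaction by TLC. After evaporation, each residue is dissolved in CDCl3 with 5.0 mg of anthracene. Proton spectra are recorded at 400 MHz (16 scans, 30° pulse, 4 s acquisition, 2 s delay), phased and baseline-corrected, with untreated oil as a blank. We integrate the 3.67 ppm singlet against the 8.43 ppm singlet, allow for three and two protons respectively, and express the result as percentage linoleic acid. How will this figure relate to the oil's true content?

Diazomethane converts free acids rapidly and almost quantitatively into methyl esters, leaving glycerides essentially untouched under these conditions. Each free acid thus contributes three protons at 3.67 ppm, and the blank accounts for any signal already there.

Could slow relaxation of anthracene make the standard look too small and inflate the result? With a 30° pulse every 6 s and a relaxation time of roughly 4 s, it still gives about 96% of its full signal, against about 99% for the faster-relaxing methyl group. The bias is roughly 3% of the value, so a true 10.0% would read about 10.3%. Expressing everything as linoleic acid also costs little, since it is the main acid and the others have similar molar masses.

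The 5.0 mg of anthracene is 0.0281 mmol. If R is the blank-corrected ratio of methyl to anthracene integrals, the percentage is R × (2/3) × 0.0281 × 280.4 × 100/92, or about 5.7R. This figure will closely match the true free fatty acid content, to within a few percent of its value.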